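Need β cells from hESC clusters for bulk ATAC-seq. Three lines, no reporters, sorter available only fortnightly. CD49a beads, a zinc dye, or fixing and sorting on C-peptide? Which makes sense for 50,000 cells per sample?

I'd use CD49a beads. They give you live cells on whichever day each line is ready, often at 70 to 80% β cells from a good differentiation. Zinc dyes need the sorter and also label other endocrine cells.

Start with 2 to 5 million cells per line. Dissociate gently, strain, label with CD49a-PE and anti-PE beads, and run two successive columns, keeping everything cold. Aim for 90% viability, since dead cells raise background, and wash out any DNase thoroughly. Take 50,000 cells straight into Omni-ATAC, tagmenting in 50 µl for 30 minutes at 37 °C. Use three independent differentiations per line.

Stain spare cells from every eluate for C-peptide, NKX6.1, glucagon and somatostatin, because differences in purity can masquerade as differences in accessibility between lines. Pilot all three lines first, and add CD26 depletion if α cells persist. Even then, δ cells can follow the β cells and add signal at SST and HHEX. This doesn't happen in every culture, so count the somatostatin-only cells for each line.

Fixing and sorting on C-peptide plus NKX6.1 is better if purity stays low or differs widely between lines. It lets you bank samples for the sorter, but needs a fixed-cell ATAC protocol with crosslink reversal, and library quality can suffer.

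If the lines finish on different days, slowly freeze aliquots of 100,000 enriched cells in medium with 10% DMSO, then tagment them together after checking viability.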